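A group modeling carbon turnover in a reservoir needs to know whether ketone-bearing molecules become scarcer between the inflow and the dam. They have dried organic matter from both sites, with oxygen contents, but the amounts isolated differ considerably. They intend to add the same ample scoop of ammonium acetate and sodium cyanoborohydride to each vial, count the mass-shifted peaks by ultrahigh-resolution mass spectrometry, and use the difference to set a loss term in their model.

Find the best reagent dose for each material before comparing the sites. The reason follows from how the peaks arise.

A ketone converted to a primary amine gains 1.0316 Da. Product intensity therefore reflects the amount of ketone multiplied by the fraction converted, the recovery and the ionization response. A difference between sites measures ketones only if the other factors are similar.

Ample reagent would help equalize conversion if labeling reached a plateau. Instead it passes through a maximum, and a fivefold excess can halve the nitrogen-containing signal. Identical scoops give the smaller sample more equivalents, so overdosing could masquerade as ketone loss. This behavior is empirical, unexplained and thinly tested, which is why each material needs its own curve.

Dose must therefore be defined per sample: oxygen in millimoles equals milligrams times oxygen mass fraction divided by 16. Dissolve 2 mg portions in 1 mL of anhydrous methanol under argon, without molecular sieves. Add 2, 10 or 50 equivalents of ammonium acetate, followed after 30 minutes by 0.4, 2 or 10 of cyanoborohydride, respectively. Include replicate reagent-free controls. Stir for 48 hours at room temperature, evaporate, take up at pH 2 in a fume hood because of hydrogen cyanide, and isolate by solid-phase extraction. Choose the dose where extracted nitrogen and negative-mode nitrogen-containing signal both crest, confirming that new formulas overwhelmingly contain nitrogen.

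Native molecules can occupy product masses, so detection must be relative to controls. For one to three shifts, require the product-to-precursor ratio to exceed the control ratio times a threshold. Increase that threshold until control-versus-control detections fall below 1% of treated-versus-control detections.

Longer reaction raises conversion but lowers carbon recovery, so keep times equal across sites. Because conversion stays incomplete, both abundances are approximate lower bounds, including any aldehydes, and their difference supports only a tentative loss term.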